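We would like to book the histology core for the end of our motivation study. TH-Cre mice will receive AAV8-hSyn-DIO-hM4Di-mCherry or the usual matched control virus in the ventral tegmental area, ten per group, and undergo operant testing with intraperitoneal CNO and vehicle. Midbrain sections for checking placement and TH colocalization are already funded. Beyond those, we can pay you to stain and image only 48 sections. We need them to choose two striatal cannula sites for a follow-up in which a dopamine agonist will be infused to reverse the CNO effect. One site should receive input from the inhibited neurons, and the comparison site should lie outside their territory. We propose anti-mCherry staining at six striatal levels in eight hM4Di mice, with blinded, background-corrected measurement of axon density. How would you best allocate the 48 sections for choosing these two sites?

The two sites make different demands on the stain. Finding dense input should be easy, and I expect it in the nucleus accumbens. Calling a site outside the territory is harder, because a blank patch means little unless sparse axons would have shown up.

That makes me hesitate over using only hM4Di mice. Their mCherry is fused to a receptor that must be exported along several millimeters of axon. It does reach terminals, and antibody staining helps, but thin projections could be faint enough to miss. Blinding and background correction can't recover that signal. Your control virus, assuming it is the usual DIO-mCherry, makes a soluble protein that generally fills axons well. With the same Cre line, capsid and coordinates, those mice should label essentially the same population and give a stricter test of absence.

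I wouldn't rely on controls alone, though. The substantia nigra begins within roughly half a millimeter of a VTA injection, so modest differences in spread could add dorsal striatal input. Some hM4Di mice are needed to tie the map to the neurons you actually inhibited. Expression in TH-negative cells is another concern with this line, but your funded midbrain sections already address it.

Then I ask how fine the map needs to be. A 0.3 µL infusion equals a sphere about 0.8 mm across before any diffusion, so the agonist could plausibly act up to a millimeter from the tip. Six levels across roughly three millimeters of striatum give more detail than the drug can respect. Four should do, which frees sections for more animals.

I would therefore stain four matched levels in six control and six hM4Di mice, at about 1.5, 0.9 and 0.2 mm anterior to bregma and 0.6 mm posterior. Use the midbrain sections to pick animals whose viral spread covers the range seen in the hM4Di group. Put one cannula where hM4Di labeling is consistently dense, and the other where both groups stay near background for about a millimeter around. I'm confident you will find the first site, and moderately confident that dorsolateral striatum will supply the second.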